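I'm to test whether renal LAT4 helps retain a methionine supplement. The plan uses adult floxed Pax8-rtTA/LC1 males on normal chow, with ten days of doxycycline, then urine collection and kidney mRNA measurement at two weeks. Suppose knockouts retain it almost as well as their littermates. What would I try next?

I'd be treating "disabled" as "absent". A partly disabled component can do enough work to look unnecessary. An enzyme missing one anchor for its iron-sulfur cluster can stay quite active, probably because chemical rebuilding fills the weakened site anyway.

My equivalent is old transporter in long-lived tubule cells. It would keep recovering methionine, and I'd wrongly dismiss LAT4.

This protein trails its mRNA by weeks: cortex loses only about 30% by week two, versus 90% by week five with a booster. So I'll repeat doxycycline on days 28–30 and collect on days 35–36. Chow leaves spare transport capacity, so I'll start isocaloric 18% and 40% casein groups by day 28. I'll also blot cortical membranes separately, looking for about 90% loss.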